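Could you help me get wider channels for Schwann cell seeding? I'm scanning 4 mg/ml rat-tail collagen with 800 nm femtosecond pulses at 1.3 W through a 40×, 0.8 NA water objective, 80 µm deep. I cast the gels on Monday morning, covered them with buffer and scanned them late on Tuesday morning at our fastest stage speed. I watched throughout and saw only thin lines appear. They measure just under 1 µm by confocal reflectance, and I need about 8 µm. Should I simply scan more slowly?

Lines that fine arise when the laser alters collagen at its focus without delivering enough dose to raise a cavitation bubble. It is the expanding bubble that makes a lumen wide enough for a cell.

Channels can also be lost at an adequate dose if they are written in freshly set collagen, which closes as the gas disappears. Your gels, however, had spent a day under buffer, and the lines were thin from the outset. Keep your casting schedule and go ahead with slower scans.

Hold the power and optics constant, so that halving the speed doubles the dose. Write a series of progressively slower lines at 80 µm and note where bubbles begin. That may be around 2 × 10⁵ J/cm², although each instrument needs its own calibration. When the bubbles have cleared, which may take two hours, measure cross-sections and choose the speed giving about 8 µm. Confirm that roughly 0.5 µm fluorescent beads travel the full length, then seed and fine-tune the width for your Schwann cells.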